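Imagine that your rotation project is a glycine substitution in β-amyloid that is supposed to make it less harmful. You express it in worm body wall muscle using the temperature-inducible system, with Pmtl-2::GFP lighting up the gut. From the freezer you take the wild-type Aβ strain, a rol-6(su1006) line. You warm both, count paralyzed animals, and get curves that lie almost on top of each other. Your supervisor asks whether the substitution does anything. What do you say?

You say that you can't tell yet, because your control rolls and your test strain doesn't. You might guess that rolling worms would give out sooner. In this assay they actually paralyze later than green-gut worms with the same construct. Your variant has kept pace with a slow control, so real protection could be hiding there.

Get a wild-type Aβ strain with the same GFP marker and smg-1 background. Shift synchronized third-stage larvae from 16°C to 25°C, and pilot scoring every two hours from hour 12. Use three populations per genotype, over 100 worms together, and do at least three runs. In each run, find when half are paralyzed, and take variant minus matched control. Then blot for total Aβ at about 24 hours, since making less peptide also buys time.

Why are Rollers late? We don't know, and the observation rests on a few strains from one laboratory. You can check it by running your two wild-type strains together. Just don't borrow that gap to adjust other strains.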